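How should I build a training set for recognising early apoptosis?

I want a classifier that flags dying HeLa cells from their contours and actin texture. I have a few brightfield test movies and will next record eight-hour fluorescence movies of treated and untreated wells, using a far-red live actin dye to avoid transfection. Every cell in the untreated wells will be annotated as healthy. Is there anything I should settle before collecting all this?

Settle the dye, or your healthy examples may look like dying cells. The familiar SiR-actin can give HeLa cells blebs and actin clumps after six hours at a mere 100 nM, and verapamil can bring blebbing on inside an hour. Your classifier would learn those features as normal. Record with SiR-XActin, whose looser binding disturbs actin less. Give 0.5–1 µM two hours before filming, with no verapamil and no wash. Support comes from the probe's makers, so confirm in brightfield that stained wells bleb no more than solvent-only wells after ten hours.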